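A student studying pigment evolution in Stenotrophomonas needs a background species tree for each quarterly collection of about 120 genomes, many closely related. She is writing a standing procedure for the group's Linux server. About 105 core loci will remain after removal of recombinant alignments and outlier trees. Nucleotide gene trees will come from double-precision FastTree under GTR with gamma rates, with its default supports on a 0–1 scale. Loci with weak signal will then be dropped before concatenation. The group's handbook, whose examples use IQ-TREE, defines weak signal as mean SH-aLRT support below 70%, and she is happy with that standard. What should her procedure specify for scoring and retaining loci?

The tempting instruction is to average FastTree's supports and keep loci scoring at least 0.70. The scale conversion is correct, and FastTree's default SH-like local support is closely related to SH-aLRT, so this is not a confusion with bootstrap proportions. But a threshold on a mean transfers only if the programs also average over comparable branches. That is roughly true when sequences are distinct and both trees are fully bifurcating.

Here, many genomes are close relatives and will probably share identical sequences at individual loci. FastTree reduces those to one representative and restores them as unresolved groups without support values. A locus with only fifteen alleles among 120 genomes would therefore be scored on at most twelve internal branches, out of a possible 117. It could earn an excellent mean while distinguishing very few strains.

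IQ-TREE also treats duplicates specially, but by default retains some identical copies, which can contribute unsupported branches. The two means therefore need not agree, particularly at the low-variation loci this filter is meant to judge. Counting every missing FastTree value as zero would not reproduce the handbook either. It would create a harsher standard that could reject useful loci whenever a quarter's collection was especially clonal.

The remaining choices are sound. Double precision addresses very short branches, GTR with gamma rates is reasonable, and recombination has already been screened. Computation gives no reason to accept an uncertain substitute, since 105 single-locus alignments of this size are a modest server job.

Specify that loci are scored in IQ-TREE under GTR+G with 1,000 SH-aLRT replicates, and retained when mean support is at least 70%. Fix the version and the handling of duplicates and unlabelled branches to follow the handbook. I am fairly confident that FastTree means risk admitting weak loci here, though I cannot say how many.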